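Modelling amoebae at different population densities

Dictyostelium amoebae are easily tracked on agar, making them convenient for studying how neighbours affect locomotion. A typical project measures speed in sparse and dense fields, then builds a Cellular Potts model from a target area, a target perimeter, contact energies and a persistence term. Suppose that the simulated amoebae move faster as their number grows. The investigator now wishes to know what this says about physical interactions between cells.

Establish first that the simulated amoebae remain whole. A cell can satisfy its size targets while scattered into several islands of pixels, and propulsion can carry those islands through a crowd. The resulting tracks look normal and reproduce well, yet overstate speed.

Display each amoeba in its own colour, count its connected components with periodic boundaries taken into account, and graph the fragmented fraction against density. Then repeat the full series with connectivity enforced and everything else fixed. A rising curve may now fall. Confirm that isolated amoebae still move properly, recalibrating where necessary. No safe parameter range is established, so explore plausible propulsion and contact settings yourself.

Interpret the increase only if it survives in intact cells. Also compare persistence times with experiment by fitting φ·exp(−τ/τp) to the directional autocorrelation at nonzero lags. Be especially wary when speed grows but τp does not. A model that passes these checks shows that contact could suffice, although chemical signalling may still operate in the living amoebae.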